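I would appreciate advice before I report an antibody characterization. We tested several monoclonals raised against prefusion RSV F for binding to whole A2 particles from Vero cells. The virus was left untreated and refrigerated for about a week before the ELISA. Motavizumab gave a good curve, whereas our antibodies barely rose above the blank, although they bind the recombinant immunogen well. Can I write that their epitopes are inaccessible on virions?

That conclusion could blame the antibodies for an antigen that has changed shape. On unfixed A2 virions, prefusion F largely disappears within about three refrigerated days, while motavizumab keeps binding the refolded protein. Repeat on the day of harvest, collecting at about 60 hours, clarifying cold and omitting sonication. Include AM22 as a prefusion-specific control, since the timing is documented only narrowly. If you must wait, fix fresh particles in approximately 0.05% formaldehyde at room temperature for 12–24 hours, because too little fails to protect and too much abolishes binding. Interpret negatives only where AM22 binds well.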